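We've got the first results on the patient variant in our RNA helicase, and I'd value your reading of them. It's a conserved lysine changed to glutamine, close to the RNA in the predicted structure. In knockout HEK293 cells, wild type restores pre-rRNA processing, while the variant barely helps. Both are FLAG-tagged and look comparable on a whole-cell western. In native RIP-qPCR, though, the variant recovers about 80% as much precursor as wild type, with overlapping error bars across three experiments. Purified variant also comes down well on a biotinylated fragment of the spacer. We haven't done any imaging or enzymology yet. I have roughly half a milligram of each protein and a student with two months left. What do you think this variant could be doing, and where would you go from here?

My best bet is that it binds precursor but can't couple ATP hydrolysis to unwinding. Losing one backbone contact, even a conserved one, can do that while the channel's remaining contacts, other domains or partners hold it on the RNA. That doesn't hold for every variant, so check affinity directly: a pulldown at concentrations well above the Kd can look normal despite weaker binding. Mislocalisation also remains possible, because native RIP allows binding after lysis.

I'd give the student this plan:

- Spend week one on FLAG immunofluorescence with fibrillarin. If the variant misses the nucleolus, pursue targeting first.
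- In weeks two and three, run an NADH-coupled ATPase assay, starting with 100 to 200 nM protein, 1 mM MgATP and an RNA titration. Include a Walker B mutant if possible, to expose contaminating ATPases.
- Alongside that, measure affinity by anisotropy with 5 nM labelled RNA (less if the Kd is near that), with and without AMP-PNP, since the defect may be nucleotide dependent.
- Use weeks four to six for unwinding a fluorescent 12 to 16 bp duplex with an overhang suited to your helicase family, leaving a fortnight for repeats.

Normal ATPase without unwinding means uncoupling. Poor stimulation despite saturating RNA suggests failed activation, while rescue by extra RNA points to affinity. If everything is normal, look for a lost cofactor by co-IP, or trapping on preribosomes in sucrose gradients.

Half a milligram should cover this if you freeze single-use aliquots and optimise in small volumes.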